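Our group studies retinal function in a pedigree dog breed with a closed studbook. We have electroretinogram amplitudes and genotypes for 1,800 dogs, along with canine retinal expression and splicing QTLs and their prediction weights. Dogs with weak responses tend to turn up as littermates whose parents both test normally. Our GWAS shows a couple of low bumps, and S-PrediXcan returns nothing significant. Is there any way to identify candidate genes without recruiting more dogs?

Affected littermates from normal parents suggest recessive inheritance, which a default GWAS handles poorly. At allele frequency 0.1, dosage testing retains under a fifth of a fully recessive chi-square signal, and S-PrediXcan inherits that loss.

Run two more scans with a genomic relationship matrix, one contrasting alternate homozygotes with everyone else and one doing so for reference homozygotes. Skip tests where the minor allele or tested homozygote is rarer than about 0.5%. Save the stronger result at every variant, changing the sign when it comes from reference homozygotes.

If peaks sharpen, use all those z-scores in S-PrediXcan's sum, Z = Σ w·z·σ(variant)/σ(prediction), where w is your existing dosage weight and σ is a standard deviation. It looks incompatible, but carriers can have altered RNA and normal vision, so both inputs can track the same haplotype. Include the splicing models. Regressing amplitude on predicted expression would remain additive.

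Put the same recessive statistics into coloc.abf and insist on PP.H4 over 0.8. Support for this approach is thin and comes from cattle, so treat gene P values as approximate and examine an off-peak QQ plot.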